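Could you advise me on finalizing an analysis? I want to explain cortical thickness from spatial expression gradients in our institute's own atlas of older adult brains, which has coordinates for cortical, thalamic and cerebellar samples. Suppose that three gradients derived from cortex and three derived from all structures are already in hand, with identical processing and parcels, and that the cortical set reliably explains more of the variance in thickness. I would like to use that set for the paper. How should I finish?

Use the cortical set. Leaving out the other structures is a known disadvantage in the adult human Allen atlas, where partial least squares gradients fitted on the whole brain better explain cortical myelination, aerobic glycolysis and the first principal component of expression. That benefit isn't established for other atlases, where the way to choose is to fit both versions alike and compare them on the intended target.

Your description already includes that comparison. The processing, parcels and number of components match, and the cortical fit reliably explains more of thickness. That answers the question for your data directly.

To finish, retain the three-component model fitted on cortical samples, with expression as the predictors and the three coordinates as the responses. Interpolate its expression scores onto the surface, average scores and thickness within the same parcels, and regress thickness on the three gradients together. State which samples went into the model, since the gene weights depend on them, and give the variance explained by both versions. Then write the paper around the cortex-only gradients.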